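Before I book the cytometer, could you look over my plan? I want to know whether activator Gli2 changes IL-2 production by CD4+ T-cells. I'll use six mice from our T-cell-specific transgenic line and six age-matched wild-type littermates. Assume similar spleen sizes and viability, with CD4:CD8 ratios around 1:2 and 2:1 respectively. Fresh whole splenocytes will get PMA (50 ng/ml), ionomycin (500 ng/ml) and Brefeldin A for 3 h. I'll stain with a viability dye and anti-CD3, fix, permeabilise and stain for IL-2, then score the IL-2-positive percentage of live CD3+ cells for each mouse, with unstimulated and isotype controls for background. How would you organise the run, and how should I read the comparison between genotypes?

I picture a T-cell leaving the spleen, waiting briefly in cold medium, then meeting PMA and ionomycin. Within minutes these bypass its receptor, and over three hours Brefeldin A traps its new IL-2. Could its neighbours create a genotype difference? They would need a strong, rapid influence despite blocked secretion and no need for antigen presentation, so I see little reason to purify.

At the cytometer, however, that cell is identified only as CD3+. CD4 cells make up about a third of this gate in transgenics and two thirds in wild types, and they usually make IL-2 more often than CD8 cells. If, for illustration, 40% of CD4 and 10% of CD8 cells respond in both genotypes, I get 20% versus 30% with no change in either subset.

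As planned, the transgenics will probably read lower from composition alone, so the comparison cannot answer your question. I would add CD4 and CD8 antibodies and score IL-2 within live CD3+CD4+CD8− singlets. PMA can lower surface CD4, so check separation and stain CD4 after permeabilisation if needed. Process littermate pairs together with equal waits, keep your background controls, and compare background-subtracted CD4 percentages per mouse, reporting CD8 cells separately.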